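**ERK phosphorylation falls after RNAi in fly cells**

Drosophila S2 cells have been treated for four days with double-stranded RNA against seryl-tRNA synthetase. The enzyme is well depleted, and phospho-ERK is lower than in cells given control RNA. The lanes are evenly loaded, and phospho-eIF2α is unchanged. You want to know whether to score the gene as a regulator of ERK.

**Possible cause:** The cells may be making much less protein. Days of synthetase depletion can remove roughly two-thirds of synthesis without raising phospho-eIF2α, which reports only one route to inhibition. Equal loading conceals proteome-wide losses. The evidence comes from human cells and is narrow, so measure the rate in yours.

**Check:** On day four, label knockdown and control cultures with [³⁵S]methionine/cysteine for two hours in complete medium. For background, give extra wells 100 µM cycloheximide 30 minutes beforehand. Count acid-precipitable label per cell and calculate (knockdown − background)/(control − background).

**If synthesis is low:** Find cycloheximide doses that bracket the deficit and apply them for all four days, renewing drug and medium daily. A brief exposure misses adaptation. Repeat with lactimidomycin, which acts differently. Report phospho-ERK over total ERK, together with the total.

**Scoring:** If the drugs also lower ERK phosphorylation, reduced translation could explain the hit. If they do not, general inhibition is unlikely to be responsible, although selective loss of a regulator and a non-translational role both remain open.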